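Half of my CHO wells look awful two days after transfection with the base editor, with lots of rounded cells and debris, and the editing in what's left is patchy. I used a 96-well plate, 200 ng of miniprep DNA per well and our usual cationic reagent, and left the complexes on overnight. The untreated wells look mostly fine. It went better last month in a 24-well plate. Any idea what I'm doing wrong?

You're probably overdosing them. A 96-well has about a sixth of the area of a 24-well, so 200 ng is equivalent to 1.2 µg there, over twice the usual dose.

- Try 50, 75 and 100 ng total DNA, scaling the reagent down with it. Use a master mix, transfect at 70 to 80% confluence and change the medium after 4 to 6 hours.
- Miniprep endotoxin could add to the damage, so compare an endotoxin-free prep, especially if the prep has changed.
- If the bad wells are around the edge, suspect evaporation and fill the outer wells with PBS. If they started sparse, remix the cells while seeding.

Include reagent-only and GFP wells on that plate. If only the editor wells suffer, reduce the editor plasmid further. Should none of this help, return to last month's 24-well conditions.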